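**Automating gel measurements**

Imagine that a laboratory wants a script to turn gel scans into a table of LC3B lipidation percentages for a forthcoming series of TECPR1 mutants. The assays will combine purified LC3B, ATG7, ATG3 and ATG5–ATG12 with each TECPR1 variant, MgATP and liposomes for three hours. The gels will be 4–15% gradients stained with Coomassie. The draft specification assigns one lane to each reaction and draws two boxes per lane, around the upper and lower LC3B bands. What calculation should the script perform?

The specification must change before any code is written. In these reactions, the lower box encloses both LC3B-II and a soluble form of LC3B produced in the presence of ATG7 and ATP. Software cannot tell them apart within one band, so dividing the lower signal by the total would overestimate lipidation and could assign activity to an inactive mutant. The separation has to be made at the bench, and the script should expect two lanes per reaction.

1. **Require the right control.** Each set needs a reaction without ATG3, in which the soluble form appears but lipidation does not. The script should refuse a no-ATP reaction as a substitute, since that lacks both fast species.
2. **Fractionate the samples.** Spin reactions and controls while they are still free of detergent and sample buffer, for instance for 15 minutes at 68,000 rpm in a TLA100.1 rotor. Collect the supernatant in full. Any liposomes left in it will depress the result, and poor sedimentation calls for trying a longer spin or flotation.
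3. **Match the loading.** Dilute both fractions to a common final volume in sample buffer and apply equal volumes to the gel. Record each lane's reaction, fraction and control in a sample sheet.
4. **Integrate four boxes.** After local background correction, store the slow and fast intensities for the pellet and the supernatant.
5. **Compute the percentage.** The fast supernatant signal appears only below the division line:

```
total = pellet_slow + pellet_fast + sup_slow + sup_fast
percent = 100 * pellet_fast / total
```

6. **Correct for nonspecific pelleting.** Apply the same calculation to the control, and subtract it:

```
corrected = percent - percent_no_atg3
```

Have the script export all four intensities for inspection, and use the corrected column to rank the mutants.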